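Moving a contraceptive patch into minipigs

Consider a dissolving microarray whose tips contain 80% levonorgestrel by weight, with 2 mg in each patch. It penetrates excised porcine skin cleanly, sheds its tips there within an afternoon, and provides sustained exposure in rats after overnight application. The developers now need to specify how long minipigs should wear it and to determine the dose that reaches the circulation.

A tip becomes a depot only after it enters the skin, takes up water and parts from its backing. For tips composed largely of poorly soluble drug, this can require days in a living minipig. The likely reason is that its thick skin, which lacks eccrine sweating, offers less water than rat skin or buffered tissue. Copying the rat schedule with a small insertion allowance may thus predict a substantial dose when almost none is delivered. Duration must be determined in the live animal, as follows.

1. Apply the final patch and dressing for 24 hours, 48 hours and a longer period, such as 72 hours. Do this in a pilot or as separate groups in the main study.
2. Inspect the removed arrays by microscopy, and extract drug from arrays, dressings and skin wipes. Retained tips with abundant drug justify a longer application. Where possible, image penetration in vivo, since poorly inserted needles also survive.
3. Collect plasma immediately before removal, at short intervals afterward, daily for seven days and weekly thereafter. Concentrations that collapse after removal point to little depot.
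4. Obtain the absorbed fraction from F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC denotes area under the plasma curve, or use deconvolution. Here each patch supplies F × 2 mg. Analyze site skin for drug not yet absorbed.
5. Regard the difference between load and residue as an upper bound, which may exceed absorption many times over.
6. Select the shortest tolerated duration at which tips have vanished, residue has stabilized and exposure outlasts the patch.

Until the duration is fixed, the plasma assay should accommodate delivery from less than 1% to around 60%. Expect wide variation among animals. The evidence covers very little formulation variety, so 48 hours is a starting value to verify. Soluble drugs, quick-release tips and human skin may require less.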